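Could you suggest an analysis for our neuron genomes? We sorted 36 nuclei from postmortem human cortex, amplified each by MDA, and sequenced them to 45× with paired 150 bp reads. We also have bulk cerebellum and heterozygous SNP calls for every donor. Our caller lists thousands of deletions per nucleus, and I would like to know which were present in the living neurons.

Phase each candidate to a nearby heterozygous SNP, allowing one reference-looking read on the deletion haplotype and no deletion reads on the other. Amplification chimeras usually leave intact copies of their haplotype, but mismapping and mis-clipping make real deletion reads look intact too. Requiring perfect linkage would cost you nearly a third of true deletions.

First relabel reads against each breakpoint's clipped consensus, and require two supporters. Drop candidates with over 40% inverted pairs, internal SNPs averaging over 10% minor allele fraction, bulk support, or uninformative bulk coverage.

The allowance admits extra artifacts, so give each neuron its own cutoff. Let T(c) be candidates with c supporting reads divided by positions with c phaseable reads. Fit T(c) = k1 + k2·exp(−k3(c−2)) with nonnegative parameters. Choose the lowest cutoff at which the exponential term, summed from there upward, is under 10% of summed T. Exclude neurons whose fit fails or shows no decay.

Check the allowance by recovering known germline deletions with and without it. Treat kilobase calls as provisional, since the evidence mostly concerns small events.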